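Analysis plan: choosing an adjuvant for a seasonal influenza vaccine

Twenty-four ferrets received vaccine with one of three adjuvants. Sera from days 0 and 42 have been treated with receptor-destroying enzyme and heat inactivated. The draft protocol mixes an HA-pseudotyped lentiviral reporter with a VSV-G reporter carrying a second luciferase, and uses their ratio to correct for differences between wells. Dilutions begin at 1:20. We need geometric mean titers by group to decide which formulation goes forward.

The ranking depends on a standard that serum leaves alone. Ferret sera can neutralize VSV-G nonspecifically despite both treatments, so the standard will be validated before any titers are fitted.

1. Make RdPro, a modified RD114 envelope, the first candidate. It is reported to be unaffected by ferret sera, but the evidence is thin, and the size and frequency of VSV-G inhibition are unknown.
2. Pilot both envelopes with several day 0 and day 42 sera drawn from all groups. Use the study's cells, backbone and serum treatment, and cover every dilution, especially 1:20.
3. For each virus separately, calculate percent infectivity as 100 × (signal with serum − background) / (signal without serum − background). A ratio of the two reporters would conceal which one changed.
4. Accept a standard that stays near 100% without a dose-dependent trend, taking the tolerance from scatter among no-serum replicates. Fix the plate acceptance criteria only then.
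5. If VSV-G alone falls and day 0 sera spare the HA reporter, keep the sera and use RdPro. If both controls fall, investigate cytotoxicity or general inhibition. If day 0 sera inhibit the HA reporter, investigate residual inhibitors or prior exposure.
6. Run the study with the accepted standard. If only VSV-G is available and it is inhibited, normalize to no-serum wells and judge specificity from each animal's day 0 serum.
7. Fit the curves, estimate 50% neutralization titers, and compare groups on the log scale. Report geometric means with confidence intervals.
8. Repeat the pilot if the serum source or treatment changes.

Under the draft protocol, apparent infectivity equals true infectivity divided by the standard's surviving fraction. If half the standard were lost, a true 30% would read as 60%. Titers could be understated, and unequal inhibition among animals could change which adjuvant appears best.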